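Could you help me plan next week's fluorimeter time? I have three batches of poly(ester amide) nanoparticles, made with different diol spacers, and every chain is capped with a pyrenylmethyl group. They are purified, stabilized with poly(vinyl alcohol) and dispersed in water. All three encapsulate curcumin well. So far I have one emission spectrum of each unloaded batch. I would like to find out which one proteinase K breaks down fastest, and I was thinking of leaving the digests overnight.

Most people would take a spectrum the next morning and look for a drop in pyrene's third-to-first band ratio as the label leaves an oily core. Your particles will probably start near 0.61, already water-like despite carrying curcumin well, and degradation should raise that to about 0.67–0.69. The ratio can then slip back, so a fast batch may finish below a slow one. You need the time at which each peaks.

1. Excite at 339 nm and scan 350–450 nm in fine steps, with excitation and emission bandwidths of 2.5 and 5 nm. Calculate R = I(387 nm)/I(376 nm), checking the maxima for small shifts. Read everything at 37 °C.
2. Measure each intact batch in replicate to obtain R(0).
3. Hydrolyse a portion in 2 mM NaOH for 24 hours at 37 °C. This establishes the direction and range, which matters because the evidence covers only a few related polymers.
4. Mix about 6.5 µg/mL particles with 167 µg/mL proteinase K in water at 37 °C, alongside enzyme-free controls. Check that neither enzyme nor base shifts R immediately.
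5. Scan every few minutes at first, then regularly until R levels off. A peak could take an hour or most of a working day.
6. Plot ΔR = R(t) − R(0). A rise of 0.03–0.08 that the controls lack indicates degradation. Three replicate standard deviations is a sensible but unvalidated threshold.
7. Rank the batches by time to the peak, with the earliest being fastest. Do not translate R into percent degraded or treat the later decline as recovery.
8. Run dynamic light scattering in parallel at fixed detector settings. Expect roughly a third of the count rate to remain at the peak, so digestion is unfinished. Disregard noisy late size estimates, and confirm cleavage by mass spectrometry.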